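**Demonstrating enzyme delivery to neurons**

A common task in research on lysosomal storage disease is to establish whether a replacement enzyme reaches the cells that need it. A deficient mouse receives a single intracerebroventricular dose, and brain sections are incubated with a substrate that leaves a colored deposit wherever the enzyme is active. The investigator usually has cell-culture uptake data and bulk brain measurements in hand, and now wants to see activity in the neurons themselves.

A brain collected within a day can wrongly suggest that delivery failed. Rapid uptake in culture and rapid spread through the brain do not imply rapid accumulation in neurons. For β-galactosidase, the early deposit is largely perivascular, and hippocampal neurons need roughly two days to stain. Place the principal group at 48 hours and any additional group at 72 to 96 hours, and regard earlier negatives as inconclusive. Because this timing rests on little evidence, check it over several days for any other enzyme, species or route.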